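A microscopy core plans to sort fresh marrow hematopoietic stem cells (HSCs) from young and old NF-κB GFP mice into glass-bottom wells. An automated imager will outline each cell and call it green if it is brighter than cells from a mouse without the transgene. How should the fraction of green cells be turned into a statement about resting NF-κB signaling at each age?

Follow a cell into the count. It must carry HSC markers to reach the well, express the transgene, and exceed the brightness cutoff. Thus:

Green fraction = sorted cells above the cutoff / all sorted cells imaged.

This ratio discards every difference below the cutoff and depends on which cells were sorted, so it need not follow mean activity. By flow cytometry in one NF-κB GFP line, it falls in aging HSCs while separately measured endogenous readouts rise. That mismatch isn't established for other lines, but your imager also relies on a gate and a threshold.

The comparison therefore needs measurements that bypass the transgene. From each untreated mouse, sort total HSCs, image some, and measure several NF-κB target transcripts, including Il6, in the rest. Stain fresh marrow for IL-6R and TLR4 on HSCs and phospho-p65 in the broader stem and progenitor population. Interpret these jointly, since Il6 and the receptors have other regulators.

If images and transcripts trend oppositely with age, the green fraction cannot stand alone. Write the statement about resting signaling from the endogenous measurements.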